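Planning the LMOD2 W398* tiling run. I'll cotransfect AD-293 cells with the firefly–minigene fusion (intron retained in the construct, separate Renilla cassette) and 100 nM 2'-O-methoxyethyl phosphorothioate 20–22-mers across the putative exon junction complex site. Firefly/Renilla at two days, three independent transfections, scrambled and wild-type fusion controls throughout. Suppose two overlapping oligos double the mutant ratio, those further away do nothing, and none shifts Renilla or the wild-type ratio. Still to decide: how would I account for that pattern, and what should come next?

The best explanation is that the two oligos block exon junction complex deposition, letting the mutant transcript partly escape nonsense-mediated decay. Next, I'll run a dose response on both, with RT-qPCR for reporter mRNA, junction RT-PCR for correct splicing and a blot for the truncated fusion. Then I'll test the better oligo on endogenous LMOD2 in W398* cardiomyocytes.

Could the ratio double without any more mutant message or protein? That would need an effect on normalisation or on luciferase itself. Renilla is steady, so the denominator is not responsible. A general effect on firefly activity or translation should also move the wild-type fusion, and an effect of the chemistry should appear with scrambled and distant oligos. Activity confined to the mutant and to two overlapping sequences at the predicted site makes a readout artefact unlikely. This chemistry acts by steric blocking without recruiting RNase H, which also fits.

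The stop codon remains, so the gain would be in truncated LMOD2. The cardiomyocyte work should ask whether that improves thin filament length and contraction.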